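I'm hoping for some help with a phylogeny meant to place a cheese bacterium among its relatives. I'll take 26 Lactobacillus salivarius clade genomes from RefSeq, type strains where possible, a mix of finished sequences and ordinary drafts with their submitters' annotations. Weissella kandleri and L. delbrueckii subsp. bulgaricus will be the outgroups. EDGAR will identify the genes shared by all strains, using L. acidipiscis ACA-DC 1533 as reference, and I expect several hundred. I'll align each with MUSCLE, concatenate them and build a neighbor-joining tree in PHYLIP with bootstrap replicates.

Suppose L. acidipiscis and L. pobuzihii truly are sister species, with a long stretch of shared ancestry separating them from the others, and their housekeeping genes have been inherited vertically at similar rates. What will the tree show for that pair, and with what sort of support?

A neighbor-joining tree responds to sequence distances across the concatenated alignment. A gene missed in one draft, through an assembly gap or an annotation difference, drops out of the core for every strain. Uneven genome quality therefore mainly shortens the alignment, and several hundred genes should still leave roughly a hundred thousand amino acid positions or more.

Wrong start sites, sequencing errors or an occasional misassigned paralogue could alter individual distances. To break up this pair, however, they would have to favour the same alternative across enough genes to outweigh a long shared branch. Scattered errors mostly lengthen terminal branches and could disturb only short internal ones. Long-branch attraction is also an unlikely threat to this pair, given similar rates and vertical inheritance. If the two were not sisters, ordinary draft defects would hardly supply the many shared substitutions needed to unite them.

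The tree should show L. acidipiscis and L. pobuzihii as sister species on a distinct common branch, with bootstrap support at or very near 100%. Some short, deeper branches may be less certain, but the planned analysis is adequate to place this pair.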